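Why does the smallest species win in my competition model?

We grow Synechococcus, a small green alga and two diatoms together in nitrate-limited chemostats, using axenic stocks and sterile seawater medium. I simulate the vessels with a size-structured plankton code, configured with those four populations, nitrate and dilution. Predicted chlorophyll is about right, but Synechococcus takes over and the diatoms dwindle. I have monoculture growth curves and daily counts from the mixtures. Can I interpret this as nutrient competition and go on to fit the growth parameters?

Yes, that is the natural reading. A takeover by tiny cells deserves suspicion in models where grazers of many sizes share one low-food refuge. There, diatoms can be artificially scarce despite sensible chlorophyll, and feeding thresholds should be scaled with grazer volume. Your cultures are axenic and your simulation contains no grazers, so that mechanism cannot operate.

Proceed with an ordinary chemostat analysis. Fit each monoculture to the Monod relation, μ = μmax·N/(K + N), where N is nitrate, μmax is maximum growth rate and K is the half-saturation constant. At dilution rate D, calculate the break-even concentration N* = K·D/(μmax − D), assuming other losses are negligible. Any species whose μmax does not exceed D washes out. Among the rest, the one with the lowest N* should eventually win under steady nitrate limitation, and that is often the smallest.

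Then predict the mixtures from those fits and compare the trajectories with your daily counts. Carry the uncertainty in K through, since overlapping N* estimates leave the winner unresolved.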